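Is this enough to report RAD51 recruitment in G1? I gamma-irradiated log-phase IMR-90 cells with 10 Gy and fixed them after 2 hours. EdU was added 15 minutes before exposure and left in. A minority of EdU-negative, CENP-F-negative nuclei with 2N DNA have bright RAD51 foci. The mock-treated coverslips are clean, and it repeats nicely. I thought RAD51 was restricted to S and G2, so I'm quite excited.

Not yet. Those nuclei probably are in G1, but they may belong to daughters of cells irradiated in G2 or mitosis. Such cells take up no EdU, and some can finish dividing within 2 hours despite that dose. Clean mocks cannot reveal this, because the inherited damage also comes from radiation.

The deciding experiment is to stop division. Run mock and irradiated cultures, each with solvent or nocodazole. Start with 50 ng/mL an hour before irradiation and never wash it out before fixing. Treated mocks should lack anaphases and telophases, and irradiated S/G2 cells should still form foci.

Keep your gates, taking care to drop mitotic and 4N cells. Count roughly 200 G1 nuclei per condition in each of three repeats, and subtract the corresponding mock.

A signal that vanishes under the block was probably inherited. One that remains supports G1 recruitment, especially with RPA foci, and one that shrinks suggests a mixture. How much this matters across cell lines is poorly established, so test yours. Until then, write "in G1 at fixation."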